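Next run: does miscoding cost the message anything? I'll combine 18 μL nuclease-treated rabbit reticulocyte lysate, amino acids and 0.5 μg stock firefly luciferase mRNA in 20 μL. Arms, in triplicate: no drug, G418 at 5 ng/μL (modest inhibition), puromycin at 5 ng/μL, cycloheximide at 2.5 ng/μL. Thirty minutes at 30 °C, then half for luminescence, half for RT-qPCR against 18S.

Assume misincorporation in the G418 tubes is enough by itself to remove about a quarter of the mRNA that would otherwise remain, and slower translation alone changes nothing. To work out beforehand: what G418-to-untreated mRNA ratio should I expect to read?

Your 0.5 μg of message is roughly 0.9 pmol, or 45 nM, against ribosomes at roughly a few hundred nanomolar. G418 is around 7–10 μM, so ribosome binding will not exhaust it. That much message may approach the lysate's translation capacity, leaving some untranslated, but your assumed quarter already applies to the whole pool in these tubes, so it needs no further discount.

Background decay could matter if it left too little to measure. However, the micrococcal nuclease used to treat the lysate needs calcium and has been stopped with EGTA. Even if other nucleases removed 90% from both arms, you would retain tens of billions of copies, and the shared loss would cancel. The 18S reference should be equal across arms, although it needs substantial dilution to stay in range. A short amplicon could survive in partly degraded message, but that would hide the effect only if fragments persisted, whereas you are assuming removal.

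Expect a G418-to-untreated ratio of about 0.75, equivalent to a normalised delay of roughly 0.4 cycles, with puromycin and cycloheximide near 1.0. Luminescence will probably fall further, because it also reflects inhibited translation and faulty enzyme.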